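A marker plasmid is meant to identify cultured cells that express a whole mixture of plasmids. I read that with three or more, many marked cells fail to express the full set. Nobody knows why, and adding DNA doesn't rescue lipid delivery. Each plasmid needs its own reporter.

My other reading concerned mouse hearts just after a heart attack. A reporter for activated fibroblasts leaves most of them dark, probably because fluorescence trails the protein it represents. Sorting then puts activated cells into the comparison group. The mechanisms may differ, but both methods credit a treatment or label with cells that it has missed.

Now for my own job.

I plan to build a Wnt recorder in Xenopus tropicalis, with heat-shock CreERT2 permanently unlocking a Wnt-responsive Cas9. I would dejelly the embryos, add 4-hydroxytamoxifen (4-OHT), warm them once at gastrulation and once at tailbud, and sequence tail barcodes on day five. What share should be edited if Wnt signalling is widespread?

I am treating a warmed embryo as a collection of switched cells. Whenever only some cells respond, the others dilute the measurement. Carrying my transgenes resembles carrying the plasmids, and cells still locked resemble the dark fibroblasts. I suspect I'd get a minority edited and underrate Wnt. Sorting wouldn't recover history that was never written, so I need better induction.

The zebrafish evidence is thin but useful. Three spaced shocks barely improve on the fifth edited by one, probably because CreERT2 is short-lived. One early shock and 16 later pulses reach about four fifths, with bigger deletions but no apparent survival cost. Those embryos sit singly in PCR tubes of 10 µM 4-OHT, alternating 25 minutes hot with 45 minutes cool.

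I'll pilot that pattern at temperatures and volumes that frogs tolerate, comparing sequenced editing and survival against my two-shock plan.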